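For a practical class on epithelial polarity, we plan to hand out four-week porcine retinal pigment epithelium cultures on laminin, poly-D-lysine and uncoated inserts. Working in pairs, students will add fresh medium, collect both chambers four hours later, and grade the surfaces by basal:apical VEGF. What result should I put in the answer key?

Your students will be reading cell orientation indirectly, from a substance collected on the far side of the surfaces they're grading. In any such arrangement, the intervening material can leave its own mark on the numbers.

So although the textbook answer is mainly basal secretion, be ready for about equal readings on laminin, an apical excess on poly-D-lysine, and basal bias most often without coating. Coatings may detain VEGF, or the session may end before apical clearance matters, but both are conjecture. The class could wrongly learn that coatings spoil polarity.

Have the key say that a four-hour ratio can be flat or reversed in polarized cells and is only supporting evidence. For the grading itself, supply cross-section images of sister cultures stained for BEST1. Students should divide fluorescence by signal area on each face and rank by the basolateral:apical quotient. Expect values above one on all three surfaces, and accept a tie.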